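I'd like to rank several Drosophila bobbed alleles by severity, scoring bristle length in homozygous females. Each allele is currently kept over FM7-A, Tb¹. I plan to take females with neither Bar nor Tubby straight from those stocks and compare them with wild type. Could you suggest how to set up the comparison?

The natural first move is to treat flies without Bar or Tubby as free of the balancer. However, this balancer is an X;4 translocation, with its X tip and rDNA on an unmarked fourth chromosome. That piece can persist in healthy flies with normal X chromosomes, and its rDNA masks bobbed, so a severe allele could look mild. Treat your stocks as affected. Try moving each allele over another X balancer while replacing both fourth chromosomes from an unrelated stock. Allow a few generations, and measure bristles only in the rebuilt lines.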